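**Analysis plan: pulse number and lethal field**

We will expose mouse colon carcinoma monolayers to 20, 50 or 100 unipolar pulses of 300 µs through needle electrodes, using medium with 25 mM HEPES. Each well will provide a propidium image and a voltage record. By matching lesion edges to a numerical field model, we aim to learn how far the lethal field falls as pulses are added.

**Primary measurement.** Wells will be stained with 75 µM propidium at three hours. Lesions peak at 2–4 hours, and any later shrinkage raises the apparent threshold. Since thin cathodes bubble under these trains, we will use a 1.2-mm cathode and 0.5-mm anode, centered 2.2 mm apart.

**Calculation.** We will locate each border from the anode center, perpendicular to the electrode axis, multiply this geometry's 1-V field there by the delivered voltage, and compare thresholds across pulse counts.

**Verification.** Because findings vary across laboratories, we will inspect thin and wide cathodes during our highest-charge train and stain separate 24-hour replicates, with unpulsed controls at both times.

**Interpretation.** Gas probably distorts the field, but that remains unconfirmed, and we would avoid it regardless. The cause of shrinkage is unsettled. Survivors may replace detached dead cells, or stained cells may reseal, which would make early thresholds too low. Our timing comparison cannot separate these possibilities, so shrinkage beyond replicate scatter will trigger an independent viability assay. Unless lesions enlarge overnight, the three-hour threshold will be our primary outcome.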